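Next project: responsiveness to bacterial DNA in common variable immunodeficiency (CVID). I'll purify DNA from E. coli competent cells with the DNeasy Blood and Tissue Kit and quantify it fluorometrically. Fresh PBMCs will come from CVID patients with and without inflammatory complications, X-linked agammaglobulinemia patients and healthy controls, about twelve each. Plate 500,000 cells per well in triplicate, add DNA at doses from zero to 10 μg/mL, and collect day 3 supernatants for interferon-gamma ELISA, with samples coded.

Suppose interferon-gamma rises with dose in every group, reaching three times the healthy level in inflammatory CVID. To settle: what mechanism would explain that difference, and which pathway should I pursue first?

The difference cannot yet be assigned to DNA sensing. A stronger response to contaminating endotoxin is a leading explanation, so I should separate LPS–TLR4 signalling from DNA recognition before pursuing TLR9.

E. coli is rich in LPS, and DNeasy columns are not designed to remove it. Fluorometry measures only the DNA. Even contamination of 0.01% by mass would deliver 1 ng/mL LPS at the top dose, and monocytes respond to roughly tens of picograms per millilitre. They then release IL-12 and IL-18, which drive interferon-gamma production by NK and T cells within three days.

LPS rises in step with the DNA dose, so the dose response fits either stimulus. Giving everyone the same preparation does not cancel the problem, because inflammatory CVID cells could be more responsive to LPS or to the downstream cytokines. The threefold difference could be entirely real while having little to do with DNA.

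I will measure endotoxin in the preparation, then compare untreated DNA, DNase-digested DNA and endotoxin-depleted DNA, alongside a matching dose of pure LPS and a TLR4 inhibitor such as TAK-242. An endotoxin-free CpG oligonucleotide will test TLR9 responsiveness separately.

If the excess survives DNase and disappears with TLR4 blockade, I will pursue monocyte TLR4 and the IL-12/IL-18 axis. TLR9 becomes the priority if the excess persists with clean DNA and is lost on digestion.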